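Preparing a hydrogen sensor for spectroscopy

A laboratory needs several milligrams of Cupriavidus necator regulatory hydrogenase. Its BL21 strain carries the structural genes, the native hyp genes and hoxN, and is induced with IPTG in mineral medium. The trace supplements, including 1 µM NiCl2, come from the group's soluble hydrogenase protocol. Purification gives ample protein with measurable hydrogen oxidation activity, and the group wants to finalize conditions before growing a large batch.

The nickel concentration should be established afresh for this system. One micromolar serves the soluble hydrogenase in M9 autoinduction, with or without a permease, and 25–100 µM is useless or harmful there. The IPTG-induced regulatory enzyme, however, can become more active up to 100 µM even when a permease is present. Enzyme, medium and induction all differ, so the cause remains unknown.

Calculation supplies only a minimum. Demand in µM is yield in mg/L divided by kDa per nickel site, but cells take up only part of what is offered. Protein yield is also a poor guide, because it can include enzyme lacking nickel.

Prepare three cultures at each of 0, 0.3, 1, 5, 25, 100 and 500 µM NiCl2. Hold induction, harvest and purification constant, and measure growth and H2 oxidation per milligram with an artificial electron acceptor. Expect growth to suffer at 500 µM. Select the least nickel that delivers the highest specific activity. Findings differ between laboratories, and support for 100 µM is limited, so confirm the choice before scaling up.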